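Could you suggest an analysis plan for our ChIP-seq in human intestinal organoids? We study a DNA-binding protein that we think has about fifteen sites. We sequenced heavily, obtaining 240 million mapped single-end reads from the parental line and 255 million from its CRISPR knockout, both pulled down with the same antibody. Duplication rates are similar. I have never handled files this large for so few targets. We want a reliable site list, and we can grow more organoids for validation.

Your knockout is sequenced as deeply as your ChIP, which means that you can use an ordinary analysis. Deep libraries for factors with few sites need special handling when the ChIP outnumbers the control by roughly tenfold or more. In that case MACS2's scaling can drop real sites, and one calls random ChIP subsets near the control's depth. Your libraries differ by only about 6%, so discarding reads would correct no imbalance and could cost you weak sites.

1. Filter both alignments identically for mapping quality, and use the same duplicate policy for each.

2. Run strand cross-correlation to estimate fragment length, L. Pay attention to relative strand correlation. With about fifteen sites, a normalized strand coefficient below 1.05 is no reason to reject the experiment.

3. Call peaks on the complete files with `macs2 callpeak -t parental.bam -c knockout.bam -f BAM -g hs -q 0.05 --nomodel --extsize L -n organoid`, substituting your estimate for L. Leave the scaling at its default.

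4. Remove peaks overlapping the standard blacklist for your genome build. Expect the remaining peaks to contain less than 1% of your reads, simply because they cover so little of the genome.

5. View every peak with the parental and knockout tracks on the same normalized scale. A convincing site has forward and reverse reads flanking its summit and lacks that enrichment in the knockout.

6. Browse known targets and related genes. If you notice weak enrichment that was not called, record it apart from the main list.

7. Grow a fresh batch of both lines and confirm the sites by ChIP-qPCR, including a few unbound regions, or sequence a biological replicate. Great depth cannot rule out artifacts of a single preparation.

Report the confirmed sites with their summits, enrichment and q-values, along with both library depths and your MACS2 version.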